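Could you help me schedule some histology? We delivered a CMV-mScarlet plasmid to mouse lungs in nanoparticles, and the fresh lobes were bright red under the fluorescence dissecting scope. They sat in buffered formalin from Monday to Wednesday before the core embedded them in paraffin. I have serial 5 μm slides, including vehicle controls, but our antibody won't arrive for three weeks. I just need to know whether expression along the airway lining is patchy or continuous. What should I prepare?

You may get a first answer this afternoon. Embedding dims mScarlet, but heavily expressing cells can retain enough to show up on a widefield microscope. Going straight to staining would delay you, and heated retrieval could wipe out what is left.

1. Choose a treated slide and a vehicle slide, and put their neighbors aside.
2. Melt the wax briefly at about 60°C, then use two xylene baths of 3 minutes each.
3. Give them 3 minutes each in 95% ethanol, 75% ethanol and distilled water.
4. Coverslip immediately in aqueous antifade with DAPI, leaving out retrieval and blocking.
5. Focus using DAPI and capture the red channel just short of saturation. Reuse those settings for the vehicle slide.

Trust fluorescence that fills epithelial outlines and clearly beats the control. Objects that shine in green too are probably autofluorescent.

This has not worked in every lab, and bright fresh tissue is no guarantee. When the antibody comes, check a neighboring slide from a lobe you know was positive. Treat gaps as provisional until then, since dim cells could make a continuous lining look patchy.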